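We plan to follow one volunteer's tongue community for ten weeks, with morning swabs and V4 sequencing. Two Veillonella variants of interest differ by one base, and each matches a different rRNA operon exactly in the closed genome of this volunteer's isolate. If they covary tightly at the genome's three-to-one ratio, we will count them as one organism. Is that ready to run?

Merging signals because they move together can be risky, since separate sources may respond to the same surroundings. On the tongue, two species that share a niche may hold a ratio as steady as two genes in one cell, and merging them would erase an organism.

That mistake arises when covariation is the only evidence for a shared cell. You also have both sequences at separate loci in a finished genome, from the very person you are sampling. Exact matches in one genome, together with tight covariation, are the conditions under which merging is justified, and your rule already requires the reads to agree with the copy ratio.

Run it as written. If the pair tracks at three to one, add the two counts in each sample and report one organism.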